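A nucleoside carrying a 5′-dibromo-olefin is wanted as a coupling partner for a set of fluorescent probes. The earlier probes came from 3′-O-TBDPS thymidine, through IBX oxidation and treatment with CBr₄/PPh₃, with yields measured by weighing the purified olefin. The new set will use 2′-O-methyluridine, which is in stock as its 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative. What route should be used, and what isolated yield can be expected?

An olefination yield counts only the aldehyde that remains available to the phosphorus reagent. Anything diverted irreversibly is lost, however long the reaction runs. Thymidine largely escapes such losses, but unprotected 2′-O-methyluridine can go mostly to a polar dead end. Its C3′-endo sugar may bring the aldehyde within reach of the uracil, although this is unproven.

It follows that the base should be blocked before the aldehyde exists. Benzoyl chloride does this at N3, but also esterifies alcohols, so the trityl must still be in place. These constraints fix the order.

1. Stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature, then work up.
2. Detritylate with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane for one hour.
3. Purify, and verify by NMR that the imide NH is gone.
4. Apply your IBX and CBr₄/PPh₃ steps to a small portion first.

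Protection and detritylation retain about two thirds of the material, and oxidation and olefination retain about half of that. Expect roughly one third overall.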